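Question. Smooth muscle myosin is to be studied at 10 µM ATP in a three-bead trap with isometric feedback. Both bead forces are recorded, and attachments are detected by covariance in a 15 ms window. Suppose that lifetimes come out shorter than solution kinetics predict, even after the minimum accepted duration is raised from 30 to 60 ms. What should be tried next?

Model answer. Raising the cutoff assumes that the bad events are extras scattered among intact ones. But a detector that occasionally loses track of a continuing state cuts real events into pieces. Throwing away the small pieces leaves the large ones still too short.

Here the detector is covariance, which can jump briefly during cardiac myosin attachments under feedback, for reasons not established. If smooth muscle myosin does likewise, the shortened lifetimes could be mistaken for faster detachment in the trap. Motor-bead force provides the check, because load should persist while the head holds on.

Return to the unfiltered candidates and examine every gap. Merge across it only when it lasts less than 30 ms, twice the window, and motor-bead force does not regain the baseline of nearby unbound stretches. Only afterwards discard events under 30 ms and refit, accounting for that dead time. Overlay the merged events on the force trace, inspecting those near zero force, where the test says little. If splitting explains the shortfall, lifetimes should lengthen toward the prediction.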